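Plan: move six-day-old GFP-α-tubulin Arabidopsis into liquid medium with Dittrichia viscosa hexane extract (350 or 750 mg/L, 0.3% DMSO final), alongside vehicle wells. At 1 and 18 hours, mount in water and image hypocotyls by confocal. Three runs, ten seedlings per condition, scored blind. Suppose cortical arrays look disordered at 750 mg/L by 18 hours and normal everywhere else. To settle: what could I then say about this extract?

My first thought is the DMSO, since it can alter membranes and microtubule assembly. But 0.3% is a modest level for seedlings, and the vehicle and 350 mg/L wells contain the same amount. To explain my result it would have to disorder those arrays too, and they look normal after 18 hours. It may help the extract enter cells, but the difference still depends on the extract. The same comparison covers submersion, transfer and the GFP tag, while hexane should be largely gone from a properly dried extract.

Next I wonder about mounting. Water dilutes the treatment and changes the osmotic conditions, and coverslip pressure can reorient cortical microtubules. Every seedling gets that handling, though, and prompt imaging leaves little time for rearrangement. Washout would tend to erase an effect, so it could hide something subtle at one hour but is unlikely to create disorder in just one group.

Then there is what an oily extract does besides reaching tubulin. Some may form droplets or stick to the wells and cuticle, making my concentrations nominal. Its lipophilic constituents could also stress membranes or react with protein thiols, and stressed or growth-arrested cells often lose their orderly arrays. With an effect only at the higher dose and later time, that is quite plausible. It leaves the observation intact but limits what I can say about mechanism.

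So I could say that this extract, at a nominal 750 mg/L, disorganises cortical microtubules in Arabidopsis hypocotyl cells by 18 hours, with no detectable effect at one hour or at 350 mg/L. I could not yet say that it binds tubulin, acts selectively on microtubules or inhibits growth through them. To go further, I would check with propidium iodide that the affected cells are alive, and see whether their arrays recover after washout.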